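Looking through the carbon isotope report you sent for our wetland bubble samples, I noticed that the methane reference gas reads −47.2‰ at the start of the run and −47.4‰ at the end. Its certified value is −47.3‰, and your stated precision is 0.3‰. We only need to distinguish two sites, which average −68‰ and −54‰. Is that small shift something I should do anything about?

No, you can use the results as reported. The shift of 0.2‰ is within the stated precision of 0.3‰, and both reference readings are only 0.1‰ from the certified value, which is ordinary measurement scatter.

Your sites differ by 14‰, or 70 times that shift. Even if it were real drift, it couldn't affect the distinction, so there is no need for a correction or rerun.

Go ahead and compare the sites using the variation among your replicate bubble samples, which will probably exceed the analytical uncertainty. For your methods, you could write: "Analytical precision for methane δ13C was 0.3‰, and reference gas measurements at the start and end of the run were within 0.1‰ of the certified value."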